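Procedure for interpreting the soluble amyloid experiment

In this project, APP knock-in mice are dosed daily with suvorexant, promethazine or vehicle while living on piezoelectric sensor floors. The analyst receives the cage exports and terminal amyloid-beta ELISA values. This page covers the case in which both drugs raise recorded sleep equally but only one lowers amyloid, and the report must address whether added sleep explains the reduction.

The customary reading is that equal sleep gains exclude duration, but the gains may only look equal. A sedating antihistamine can produce motionless wakefulness that the floors score as sleep, and adding mice merely makes that error more precise.

1. Collect simultaneous EEG/EMG and piezo data from some mice in every arm. Keep the project's doses and schedule so that the check applies.
2. Score the three vigilance states hourly, separating light from dark. Extra piezo sleep in darkness can signal sedation.
3. Compute bias (piezo − EEG) per arm and phase, since the limited evidence supports no standard correction. Then use true gain = piezo gain − drug bias + vehicle bias.
4. Require confidence intervals for the between-drug differences in EEG total and NREM sleep to exclude a substantial fraction of the gain. The conclusion rests on this, so reset doses by EEG if it fails.
5. Until it passes, write only that amyloid differed despite similar piezo estimates. Afterward, you may call duration insufficient, though depth could still differ.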